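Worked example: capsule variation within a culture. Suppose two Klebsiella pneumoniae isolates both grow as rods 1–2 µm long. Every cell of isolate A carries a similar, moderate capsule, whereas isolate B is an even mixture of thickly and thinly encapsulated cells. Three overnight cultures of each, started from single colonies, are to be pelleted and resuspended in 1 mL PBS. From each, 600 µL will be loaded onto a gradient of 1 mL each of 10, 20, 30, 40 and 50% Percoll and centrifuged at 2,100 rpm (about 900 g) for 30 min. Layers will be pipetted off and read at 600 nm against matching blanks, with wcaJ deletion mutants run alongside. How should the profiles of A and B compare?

Hydrated capsule lowers a cell's buoyant density, so thickly encapsulated cells stop higher in Percoll, while thinly encapsulated ones travel further. Klebsiella capsules are generally large enough for this to work across your range.

I would consider whether 30 minutes is long enough, since cells still in transit would spread by size too. At 900 g, rods like these should move roughly a few centimetres, comparable to your column, and slow as they approach their own density. Some trailing is likely, but the isolates share a size range, so it should not split A into two populations or erase a large capsule difference in B. The wcaJ mutants will show how much trailing occurs without capsule.

The initial pelleting could also lose B's most buoyant cells. That would have to remove most of them to hide the mixture, which is unlikely unless the isolate is hypermucoviscous and leaves a visibly cloudy supernatant.

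You should see A concentrated in one intermediate layer or two adjacent ones, and B spread more widely, probably with one peak above A's and another below it. B's peaks need not have equal absorbance, because capsule can affect scattering. The mutants should collect at the bottom, possibly overlapping B's thin cells. The isolates may have similar mean positions, so compare their spread.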